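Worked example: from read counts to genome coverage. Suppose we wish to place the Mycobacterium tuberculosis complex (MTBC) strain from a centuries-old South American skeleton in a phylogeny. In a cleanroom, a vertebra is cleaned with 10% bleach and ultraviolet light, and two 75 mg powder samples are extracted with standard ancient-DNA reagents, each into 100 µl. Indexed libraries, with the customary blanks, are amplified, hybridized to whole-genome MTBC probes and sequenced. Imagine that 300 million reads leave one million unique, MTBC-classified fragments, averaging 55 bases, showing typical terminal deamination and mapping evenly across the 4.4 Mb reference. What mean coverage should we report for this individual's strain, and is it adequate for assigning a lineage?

Coverage depends on the independent molecules recovered, so the calculation starts from the unique fragments. One million fragments averaging 55 bases supply 55 million bases, which over 4.4 million positions gives 12.5-fold coverage. The question is whether those fragments belong to the individual's strain.

Reagents can carry mycobacterial DNA, and amplification followed by capture would enrich it. To alter the result materially, however, they would have to contribute hundreds of thousands of distinct MTBC-classified molecules, since amplifying a few contaminants only creates duplicates. Reagent mycobacteria are generally environmental species, whose DNA maps mainly to conserved genes and lacks ancient damage. These fragments are short, deaminated and evenly distributed, which is a poor match for that source. Contamination on such a scale would also be conspicuous in the blanks. Soil mycobacteria could carry authentic damage, but they too would pile up in conserved regions, so they are unlikely to account for more than a small share.

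Deamination itself can imitate variants by changing C to T, or G to A on the opposite strand. It is concentrated at fragment ends and seldom affects most independent molecules at a given position. Trimming a few terminal bases or rescaling their qualities deals with it, leaving roughly 10 to 11-fold usable depth if trimmed. At that depth, most uniquely mappable positions will still have several supporting fragments, and lineage assignment draws on many sites together.

The figure to report is about 12.5-fold mean coverage after duplicate removal. This is adequate for assigning a lineage and placing the strain in a phylogeny, using ordinary damage-aware variant calling and masking of repetitive and highly conserved regions.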